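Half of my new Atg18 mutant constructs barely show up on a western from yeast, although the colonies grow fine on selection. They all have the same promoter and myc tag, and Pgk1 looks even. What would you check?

Most likely those mutants misfold and get degraded, as Atg18's propeller tolerates buried substitutions poorly. Growth on selection only confirms the marker.

First, sequence the whole plasmids if you haven't, since a frameshift or stray stop could remove the tag. Then blot three fresh transformants each beside wild type, using log-phase cells and TCA precipitation to prevent proteolysis during lysis. If the bands return, blame the extraction or the original clone.

If they stay faint, map the mutations onto the structure and try growth at 25 °C, where recovery suggests a folding defect. For those, use gentler substitutions or surface residues, or boost expression to match wild type.

Check Ape1 maturation in atg18Δ cells too, because a faint mutant that rescues is still useful, whereas failure could just reflect low protein.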